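Miniature potentials, a muscle's responses to single packets of transmitter, can shrink in fly larvae carrying only a Gal4 driver. I'd thought of that driver as an inert switch for transgenes. The reason is unknown, but the implication is broad: an untreated baseline charges the cargo for whatever its vehicle does.

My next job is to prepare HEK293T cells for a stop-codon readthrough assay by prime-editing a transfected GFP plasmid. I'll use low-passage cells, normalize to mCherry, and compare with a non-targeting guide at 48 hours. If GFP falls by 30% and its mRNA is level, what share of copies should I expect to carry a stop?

My baseline also lacks the vehicle at its destination, so the vehicle's effects would be added to the cargo's. Nickase at GFP matches the driver, and the stop matches the transgene. I should expect probably less than 30%. Assuming otherwise would overcount the stops available and make readthrough look weaker.

The flies can't tell me this, but targeted nickase is known to be able to lower reporter protein without editing, even with mRNA unchanged. I'll measure that contribution using the same pegRNA and Cas9 H840A without reverse transcriptase. For the share carrying stops, I'll deep-sequence DNA from the same harvest and count exact edits among all aligned reads.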